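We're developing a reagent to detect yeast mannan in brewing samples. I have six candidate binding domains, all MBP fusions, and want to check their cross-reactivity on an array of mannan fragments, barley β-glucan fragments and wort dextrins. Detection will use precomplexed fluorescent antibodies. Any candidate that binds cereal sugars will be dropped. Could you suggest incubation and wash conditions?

The usual choice is 10 mM maltose to occupy the maltose-binding protein (MBP) tag, but tighter-binding dextrin spots can still capture it, making good candidates look cross-reactive.

Use maltotriose, a roughly sixfold stronger competitor. Preincubate for 15 minutes and probe at 10 mM, then keep 1 mM in all washes. The wash dose is less certain, so check that equimolar MBP alone loses its dextrin signals under these conditions.

Because maltotriose can also conceal true dextrin cross-reactivity, retest your finalists with another tag.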